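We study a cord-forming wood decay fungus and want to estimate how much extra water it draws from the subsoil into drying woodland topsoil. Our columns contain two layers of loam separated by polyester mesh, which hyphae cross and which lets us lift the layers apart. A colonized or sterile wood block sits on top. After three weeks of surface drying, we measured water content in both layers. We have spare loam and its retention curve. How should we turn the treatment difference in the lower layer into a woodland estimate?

First find out how dry the lower layer would become with neither fungus nor mesh. Water rises through continuous loam unaided, but drying soil can lose contact with an inserted fabric. Your sterile columns may therefore stay artificially wet below, and subtraction would credit the fungus for overcoming an obstacle that woodland lacks. Evidence for this is limited and comes from mycorrhizal systems, so test your own materials.

Prepare several uninoculated cores, 5 cm tall and packed like your columns, laying polyester across the middle of half of them. After saturation, dry them from above, weighing twice daily and recording tensiometers 1.25 cm either side of the midplane. If the fabric widens the gap between readings at comparable evaporation rates, it impedes flow.

Next, translate each column's topsoil moisture into potential. Find that value in the upper sensor records, and translate the accompanying lower readings into moisture. This gives divided and continuous baselines. Allow for differences in layer thickness, drying speed and replicates, and mark any extrapolation beyond the sensors' range.

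Sterile columns should follow the divided baseline. Count only drying beyond the continuous baseline as evidence of additional transport. If the baselines coincide throughout, ordinary subtraction will do.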